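When blotting for chromatin-associated YAP1, you might expect it to stay with the DNA through lysis and washing. In cultured human skeletal muscle cells, however, YAP1 washes out of the DNA-containing pellet during RIPA extraction. Crosslinking intact cells with cleavable dithiobis(succinimidyl propionate), or DSP, keeps it there. Weak chromatin binding may explain the loss, but this isn't established, and DSP could also trap YAP1 that was never bound.

For nuclear-versus-cytoplasmic localization, use ordinary fractionation. It recovers nuclear YAP1 and tracks its shifts in several human and mouse cell types, generally agreeing with imaging. Results differ between labs for unknown reasons, and nuclear YAP1 is sometimes lost, so check your fractions against immunofluorescence of matched cultures. A mostly soluble signal from cells with visibly nuclear YAP1 may be an extraction artifact.

For harsh washes, crosslink first, and include a control without DSP. Treat each rinsed 10 cm dish with 1 mM DSP in 6 mL PBS for 30 minutes at room temperature, then quench with 180 µL of 1 M Tris pH 8.0 for 15 minutes. Start here in similar cultures, but don't assume that washout or rescue is the same for other regulators, tissues, non-human cells or gentle cytoskeletal buffers.

After crosslinking, guanidine extraction removes most protein, including actin, while retaining YAP1. A working recipe is 400 µL of 50 mM Tris pH 8.0, 150 mM NaCl, 1% Tween-20, 0.5% deoxycholate, 0.1% SDS and 6 M guanidine hydrochloride, plus RNase and protease inhibitors. Spin at 15,000 × g for 10 minutes and rinse the pellet five times with 400 µL PBS.

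To release YAP1, sonicate the pellet in 100 µL of the same lysis buffer without guanidine, digest with micrococcal nuclease and 2 mM CaCl₂ for 30 minutes at 37°C, and spin at 20,000 × g for 30 minutes. Cleave the crosslinks with DTT in sample buffer and blot both fractions. Expect about half the retained YAP1 in the supernatant, while histones stay pelleted. Digests release more YAP1 from sparse cells than from dense cells, but also more DNA. YAP1 ChIP-seq from this extract recovers the expected TEAD motif. However, the extract contains cytoskeletal and mitochondrial proteins too, so don't infer binding from a blot without a mock digest and ChIP-qPCR.

Keep ordinary fractionation for localization when it agrees with imaging, and try DSP first when nuclear YAP1 blots as soluble. When YAP1 must survive harsh washes, crosslink before you lyse.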